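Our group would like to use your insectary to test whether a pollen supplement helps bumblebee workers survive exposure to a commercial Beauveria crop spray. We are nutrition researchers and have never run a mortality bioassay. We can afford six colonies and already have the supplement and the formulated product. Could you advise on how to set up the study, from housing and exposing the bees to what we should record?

I would use queenless microcolonies in four groups: supplement or standard diet, each with or without Beauveria. Allow about six weeks, including a pilot.

1. From each colony, set up eight ventilated boxes of five randomly assigned workers, two boxes per treatment, giving 240 bees. Keep them dark at about 26°C and 60% humidity, handling under red light.

2. Feed the diets for seven days before exposure and continue afterward, with unlimited 50% sucrose. Ordinary pollen is the best comparison, unless your question concerns pollen shortage.

3. Check spore germination, then pilot the label rate and several concentrations around it on spare workers. Aim for roughly 50% mortality, so protection is detectable.

4. Chill bees briefly and pipette about 5 microliters onto the thorax. Spraying is more realistic but less even. Treat controls with water first and house them separately under matching conditions. Add heat-killed product if you need to separate infection from formulation effects.

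5. Record deaths daily for 14 to 21 days, blind to treatment, plus food consumption and body size. Include feeders without bees to correct for evaporation.

6. Remove corpses daily, surface sterilize them and incubate on damp paper to confirm white fungal outgrowth.

7. Analyze survival with a Cox model accounting for colony and box. The interaction between diet and exposure tests for specific protection.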